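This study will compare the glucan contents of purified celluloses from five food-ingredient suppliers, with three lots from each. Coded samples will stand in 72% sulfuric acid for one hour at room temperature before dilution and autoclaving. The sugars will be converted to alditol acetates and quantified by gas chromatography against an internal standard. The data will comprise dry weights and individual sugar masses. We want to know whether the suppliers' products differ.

Every lot will be checked for residue and for recovery of its dry mass before suppliers are compared. A cellulose that dissolves incompletely will appear poorer in glucan. The internal standard cannot correct for solid that never releases its sugar, and normalising to 100% conceals the loss. This failure is known from one batch of Emcocel HD90, while Avicel PH-101 hydrolyses almost completely. Other batches are uncharacterised, and specifications are no reliable guide, so no lot will be exempt.

Triplicate dried portions of about 5 mg, including Avicel controls, will be fully wetted with 50 µL of 72% sulfuric acid and swollen for one hour at room temperature with occasional mixing. After careful addition of 1.45 mL of water, they will be autoclaved for one hour at 121 °C. Tubes will be centrifuged and pellets recorded before supernatant is taken for derivatisation.

Hexose masses will be multiplied by 0.90 and pentose masses by 0.88, and the sum divided by dry mass. Scatter of several per cent is expected, so a small deficit alone will not count as failure. Lignin, extractives, moisture and sugar degradation will be excluded before a deficit is assigned to undissolved cellulose.

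Resistant lots will be reanalysed after ball-milling and a four-hour swell at room temperature. Both changes will be applied because their separate effects are unknown. Increased glucose will show that the first treatment was insufficient, whereas decreased xylose or mannose will indicate degradation. Four hours is a working value, and about 6–7% of Emcocel's mass remains unaccounted for even then.

Lots with no pellet and recovery within scatter of Avicel's will retain their one-hour results. For the rest, the modified treatment will be adopted where it raises glucose without losing other sugars. Suppliers will be compared on glucan per dry mass, with each lot's treatment and remaining shortfall reported.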